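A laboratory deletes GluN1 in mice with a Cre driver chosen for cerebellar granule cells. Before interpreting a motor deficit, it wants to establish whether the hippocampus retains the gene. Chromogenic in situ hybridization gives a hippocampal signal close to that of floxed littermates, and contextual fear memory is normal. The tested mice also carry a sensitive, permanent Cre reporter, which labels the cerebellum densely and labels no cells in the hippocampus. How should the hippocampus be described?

The hippocampus can be described as spared from deletion, and the usual staining comparison is adequate support.

The deciding question is whether Cre has ever acted in the region. Where it has, a nearly normal stain is weak reassurance. Each cell recombines separately, the color reaction is nonlinear, and expressing neurons probably conceal their negative neighbors. Something like half the neurons can then lack NMDA currents while the animal performs normally, so cells have to be recorded and scored individually.

In these mice, however, the reporter leaves the hippocampus unlabeled. A permanent reporter records past activity, including brief expression during development. It also needs only one recombination event, whereas the knockout needs two, so it tends to overstate the territory of deletion. The dense cerebellar label shows that it works in these animals. There is therefore no reason to undertake a patch-clamp survey of CA1.

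Present the stained sections alongside controls and the reporter images, and state that the hippocampus showed no detectable recombination and retained GluN1 mRNA. Report the fear memory result as preserved performance, and proceed with the motor analysis.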